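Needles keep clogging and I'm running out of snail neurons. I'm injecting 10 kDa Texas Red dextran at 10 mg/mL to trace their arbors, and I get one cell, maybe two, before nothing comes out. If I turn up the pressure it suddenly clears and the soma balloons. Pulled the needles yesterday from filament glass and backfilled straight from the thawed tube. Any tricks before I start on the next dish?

Dextran aggregates are the likeliest culprit. Spin the tube at top speed in a microfuge for 10 to 15 minutes and backfill from the top, or use a 0.22 µm spin filter. Diluting to 5 mg/mL helps too. Pull fresh needles meanwhile, since yesterday's may be dusty.

Test each in the bath. If it blocks there, suspect the dye or too fine a tip, and bevel or slightly break it back. If it blocks only after impalement, it's catching sheath or cytoplasm, so desheath more thoroughly and keep slight positive pressure on.

Only clear clogs outside the cell, and swap needles if one pulse fails. If they still block, try iontophoresis with Lucifer Yellow.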